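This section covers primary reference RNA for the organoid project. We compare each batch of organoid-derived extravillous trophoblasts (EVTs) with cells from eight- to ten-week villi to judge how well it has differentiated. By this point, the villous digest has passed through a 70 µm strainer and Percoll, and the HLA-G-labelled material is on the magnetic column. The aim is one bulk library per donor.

The natural move is to elute and lyse everything. However, the column also holds weakly HLA-G-positive syncytiotrophoblast fragments, whose RNA would make good organoids look deficient in hormone genes.

1. Elute in about 1 mL of cold buffer and work on ice to limit RNA changes.
2. Count and measure several hundred Hoechst-stained objects microscopically, because multiple nuclei sharing a cytoplasm identify a fragment. Do this every time, as little is known about variation between digests.
3. **Spread the eluate in a dish and remove the large fragments by micropipette.** Size distinguishes them from mononucleated EVTs, whereas CDH1 depletion would discard some real EVTs.
4. Save the fragments, since they show what syncytial expression looks like.
5. Confirm that 600 objects include no fragments, which limits them to about 0.5% with 95% confidence.
6. Pellet at 300 × g for 5 minutes at 4°C, wash in 1 mL of cold PBS and repellet to clear the buffer. Aspirate and lyse immediately.
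7. Accept the library if HLA-G and MMP2 are high and CGB is far below the fragment level, because every organoid comparison depends on it.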